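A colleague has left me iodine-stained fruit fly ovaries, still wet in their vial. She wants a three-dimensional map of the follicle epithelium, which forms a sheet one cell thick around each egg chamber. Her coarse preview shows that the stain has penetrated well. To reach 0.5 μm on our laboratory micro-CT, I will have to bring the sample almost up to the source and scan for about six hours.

Six hours that close means radiant heat could blur and buckle the epithelium, and neither waiting beforehand nor realigning afterwards prevents that. I will set the ovaries in just-melted cocoa butter inside a 4 mm straw, then wrap the straw in a few layers of reflective Mylar and check that it rotates freely. The butter images evenly despite its crystals, so I will try plain thresholding first. The size of the wrap's benefit is uncertain, so I will scan a spare with it and then without it, in that order because damage may persist.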